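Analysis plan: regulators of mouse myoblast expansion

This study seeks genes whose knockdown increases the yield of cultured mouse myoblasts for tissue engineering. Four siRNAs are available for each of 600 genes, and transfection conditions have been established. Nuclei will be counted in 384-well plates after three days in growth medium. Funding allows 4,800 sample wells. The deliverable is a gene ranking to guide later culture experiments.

Design. Each gene will receive one well per replicate, containing an equimolar pool of its four siRNAs at 20 nM total, the dose otherwise used for one. Two independent replicates will require 1,200 wells. Duplicating the siRNAs separately would exhaust the budget, although pooled scores can be at least as reproducible as the resulting averages.

Format check. Evidence for pooling comes from a limited setting, reports from other groups conflict, and it may not extend to myoblasts. Before the full screen, 100 randomly chosen genes will therefore be tested in both formats, each in duplicate. The reference will be the mean score of independent siRNAs from a different manufacturer. We will correlate each format with this reference, anticipating low values, and resample genes with replacement to obtain a 95% interval for the difference. Pools will be retained unless singles are clearly superior. A wide interval will be reported as inconclusive.

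Scoring. Counts will be transformed as y = log2(count + 1). Each well's score will be z = (y − m)/(1.4826 × d), where m and d are the median and median absolute deviation of y among that plate's library wells. Genes will be assigned randomly to plates, and most are assumed to have little effect. Replicates will be compared for quality control, then averaged, and genes will be ranked from highest to lowest.

Remaining capacity. If the replicates agree, no third will be run. The principal error is bias attached to particular sequences, which recurs in every repeat. Further wells will go to new siRNAs, tested separately, working down from the top of the ranking.

Interpretation. Concordant duplicates will establish technical repeatability only. Genes will remain unvalidated until different sequences produce the same effect.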